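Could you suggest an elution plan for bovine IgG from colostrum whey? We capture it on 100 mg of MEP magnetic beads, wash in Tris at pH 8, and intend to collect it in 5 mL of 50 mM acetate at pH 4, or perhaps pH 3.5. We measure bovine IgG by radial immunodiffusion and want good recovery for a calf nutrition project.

Strengthen the acetate before touching the pH. At your 20 mg/mL of beads, 50 mM may release under a fifth of bound IgG, and extra acidity may not help. Mix for ten minutes in 0.5 M acetate, pH 4, expecting roughly three quarters at lower purity. Keep the full 5 mL, because crowding the beads reduces release.

Findings vary among labs and whey may behave differently, so test 0.05–1 M on aliquots at that bead concentration. Check by immunodiffusion and a gel, then take the weakest buffer that delivers your yield.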